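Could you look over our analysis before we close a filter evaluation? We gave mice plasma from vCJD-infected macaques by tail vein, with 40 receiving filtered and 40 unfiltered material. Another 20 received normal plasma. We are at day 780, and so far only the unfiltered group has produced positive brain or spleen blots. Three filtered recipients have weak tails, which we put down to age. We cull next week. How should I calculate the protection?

Change the necropsy first, so that you take the entire spinal cord from every mouse. After intravenous plasma, abnormal prion protein (PrP) may appear only in stained cord sections, even in healthy aged survivors. Sick mice can also carry transmissible disease with no detectable abnormal PrP. Your blots would credit both to the filter.

1. Record limb and tail weakness now.
2. Freeze half of each brain and spleen for blots. Fix the rest with cervical, thoracic and lumbar cord, freezing short intervening pieces.
3. Run PrP immunohistochemistry on everything fixed. SAF-32 is suitable, once validated on positive and aged negative cord.
4. Score vacuolation blind, taking thresholds from your normal-plasma mice.
5. Call any mouse with abnormal PrP infected. Call unexplained weakness or excess lesions alone suspected. Negative PMCA or RT-QuIC cannot clear those three weak mice, so exclude other causes and consider bioassay.
6. Calculate 1 − (filtered attack rate / unfiltered attack rate), with confidence intervals, for blot-positive, all infected, and infected plus suspected mice.

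If protection falls as the definition widens, suspect atypical breakthrough. Earlier negatives without cord histology are indeterminate.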